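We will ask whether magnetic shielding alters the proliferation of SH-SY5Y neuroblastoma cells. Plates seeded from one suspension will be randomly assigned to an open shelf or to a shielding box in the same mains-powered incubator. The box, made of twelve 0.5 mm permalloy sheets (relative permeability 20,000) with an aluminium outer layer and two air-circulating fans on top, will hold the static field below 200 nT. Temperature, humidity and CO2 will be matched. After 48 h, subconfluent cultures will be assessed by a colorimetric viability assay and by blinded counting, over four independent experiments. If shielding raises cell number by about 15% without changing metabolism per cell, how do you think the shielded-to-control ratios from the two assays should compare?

Your two assays will agree if each cell contributes the same signal in both groups and absorbance is proportional to cell number. You have stipulated unchanged metabolism per cell, and matching temperature, humidity and CO2 removes the obvious reasons for the dye chemistry to differ, so there are only a couple of things left to weigh.

One is that the groups differ in more than static field. The fans and the mains-powered incubator produce alternating fields, and a static reading below 200 nT doesn't describe those. However, twelve permalloy layers should strongly attenuate mains-frequency fields, the aluminium helps at higher frequencies, and the fields of small motors fall steeply with distance. The shelf probably receives more alternating field than the box. That bears on which part of the magnetic environment causes a growth change, but any resulting change in cell number appears in both assays. To separate the ratios, these weak fields would have to alter dye reduction per cell, which your premise excludes.

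The other is that a constant multiplier cancels in a ratio, whereas background and saturation do not. If the medium blank made up a fifth of the control absorbance and you left it in, a true 1.15 would read as 1.12. Ordinary cell-free blanks remove that. Saturation would also compress the ratio, but with subconfluent cultures, a density difference of only 15% and a development time within the linear range, it should be slight. Likewise, losing the same fraction of cells during harvesting leaves the counting ratio unchanged.

I would expect both shielded-to-control ratios to be about 1.15, agreeing within experimental scatter. Develop and read both sets of plates together and subtract the blanks. The counts may be somewhat noisier because SH-SY5Y cells clump, but neither assay should give a systematically larger effect.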